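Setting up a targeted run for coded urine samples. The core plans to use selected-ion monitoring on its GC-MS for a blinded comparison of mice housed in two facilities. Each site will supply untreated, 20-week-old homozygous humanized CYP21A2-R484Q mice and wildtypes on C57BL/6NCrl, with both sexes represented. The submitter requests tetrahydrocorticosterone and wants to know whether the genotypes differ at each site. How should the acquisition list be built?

Build the list around the tetrahydroprogesterone that carries three extra hydroxyls. It increases in mutants of both sexes in this model. Tetrahydrocorticosterone can escape detection even in wildtype males, so monitoring it alone can leave half the comparison unanswered.

1. Have both sites collect 24-hour urine in metabolic cages and store it at −80 °C. Matching procedures keeps handling from masquerading as a site difference.
2. Obtain an uncoded pilot set of three or four mice per genotype and sex, and run it in full scan. This must come first, because ions omitted from a targeted run cannot be recovered from the files.
3. Locate the hydroxylated metabolite, pregnanediol isomers, 11-oxo-pregnanediol and tetrahydrocorticosterone. The simpler progesterone metabolites may also work. Normalize to creatinine or 24-hour output to allow for urine dilution.
4. Take retention times and quantifier and qualifier ions from those runs, since they depend on your column and derivatization.
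5. Check wildtype urine under the targeted settings, and drop tetrahydrocorticosterone for any sex in which it remains undetectable. Do not count on greater sensitivity to rescue it, because it is unknown whether excretion, recovery or sensitivity explains the male blanks.
6. Settle the main marker before decoding, so that the results cannot steer the choice. A conventional compound wins if it has an authentic standard and discriminates equally well. If only the hydroxylated metabolite works, use the coded animals to validate it. If nothing works, explore other mutant-enriched peaks or request plasma for progesterone.
7. State in the report that the hydroxylated metabolite's structure is tentative, because another isomer is possible. Explain that it does not measure glucocorticoid output in males.
8. Avoid diagnosing individual samples, because cutoffs are not established. After decoding, compare genotype groups within each sex and site on the chosen marker, and use tetrahydrocorticosterone to corroborate the female results.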